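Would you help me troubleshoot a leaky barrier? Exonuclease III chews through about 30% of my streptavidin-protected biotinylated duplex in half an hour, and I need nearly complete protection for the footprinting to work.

My best bet is that about 30% of your DNA has no streptavidin on it, usually because some of the oligo lacks biotin or the streptavidin is not saturating. The other likely causes are an exposed 3′ end and enough Exo III to work past the block.

Run a native gel of the complex alongside a digestion time course at 0, 2, 5, 15 and 30 minutes, analysed on a denaturing gel. An unshifted fraction that matches a rapid loss followed by a plateau means incomplete occupancy. A complete shift with continuing loss means the enzyme is getting around the barrier or the streptavidin is coming off.

For incomplete occupancy, add the DNA to a tenfold excess of fresh streptavidin tetramer, for example 50 nM into 500 nM, and allow 20 minutes before digestion. If the unshifted band persists, remove any free biotin by desalting, then reorder the oligo HPLC-purified or gel purify the shifted complex. Anneal with a slight excess of the unlabelled strand so that all your labelled material is duplex.

Check the geometry too. Exo III digests from the 3′ end of each strand, so a block at one end leaves the other open, and a biotin on a long linker or the opposite 5′ end may not cover the vulnerable terminus. Place the biotin at or within a few bases of the 3′ end you need to protect.

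If the loss is gradual, titrate Exo III down in threefold steps and try five to ten minutes at 25°C. Use the lowest dose that fully digests your unprotected control, since excess enzyme can also invade the footprint. If your biotin is a standard internal biotin-dT, streptavidin can also fall off the duplex unaided. Incubate the complex with excess free biotin and no enzyme for 30 minutes at digestion temperature, and if the shift fades, switch to traptavidin, which releases biotin more slowly.

If streptavidin is only there to cap an end, the easiest fallback is to protect the DNA itself. Put four or five consecutive phosphorothioate linkages at that 3′ end, ideally within a 3′ overhang of at least four bases that does not end in C. Leave the end you footprint from blunt and unmodified, so that the enzyme can still enter.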